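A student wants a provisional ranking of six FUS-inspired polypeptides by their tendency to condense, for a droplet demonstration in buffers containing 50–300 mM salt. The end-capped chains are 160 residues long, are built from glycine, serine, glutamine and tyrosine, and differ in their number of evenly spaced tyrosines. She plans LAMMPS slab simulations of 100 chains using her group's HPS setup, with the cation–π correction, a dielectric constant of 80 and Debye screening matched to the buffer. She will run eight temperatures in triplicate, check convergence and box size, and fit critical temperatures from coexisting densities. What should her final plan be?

The ranking depends on the model distinguishing tyrosine from the residues it replaces, and HPS does so. Tyrosine is larger and stickier than glycine, serine or glutamine on the usual hydropathy scales, so the critical temperature should rise with tyrosine count. Equal lengths and even spacing remove two competing explanations, while the triplicates and the convergence and box checks cover the main numerical risks. The model may understate aromatic attraction, but that is more likely to compress the gaps than to reverse the order.

The connection to the buffers is much weaker. Salt enters this setup only through screening between charged beads, and these end-capped chains have none. Changing the Debye length or dielectric constant therefore changes no force, and simulations at 50 and 300 mM would differ only by sampling noise. The cation–π correction is likewise inactive, since there is no arginine or lysine. These settings do no harm, but matching results across buffers could be mistaken for a prediction that the droplets are insensitive to salt.

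Real uncharged chains can still respond to salt through changes in hydration. Over this range, an ordinary salt such as sodium chloride will probably shift all six modestly in the same direction, preserving their order, although a borderline sequence could gain or lose visible droplets. That uncertainty is acceptable for a provisional ranking and does not justify a new force field.

She should run the planned temperatures, replicates and checks at a single nominal salt concentration, treating sequences with unresolved critical temperatures as tied. The result should be reported as one relative ranking, with a statement that the model contains no salt dependence for these sequences and cannot say which buffer will produce droplets.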